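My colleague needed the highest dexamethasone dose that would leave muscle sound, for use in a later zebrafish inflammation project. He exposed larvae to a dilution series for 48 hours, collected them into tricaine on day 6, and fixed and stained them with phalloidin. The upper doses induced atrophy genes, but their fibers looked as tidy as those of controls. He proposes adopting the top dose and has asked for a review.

Repeat the series with a final hour at 39 °C before choosing a dose, withholding tricaine until afterward so the larvae can swim. Tidy fibers in undisturbed fish can conceal weakness, possibly because the animals move too little to tear them. Fix promptly, count detachments blind, and compare each dose with heated vehicle controls, keeping unheated siblings alongside. The heat conditions are only a starting point, so check that they spare vehicle controls and mildly damage larvae given 120 µM dexamethasone. A dose that increases detachment under heat should not be called harmless to muscle.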